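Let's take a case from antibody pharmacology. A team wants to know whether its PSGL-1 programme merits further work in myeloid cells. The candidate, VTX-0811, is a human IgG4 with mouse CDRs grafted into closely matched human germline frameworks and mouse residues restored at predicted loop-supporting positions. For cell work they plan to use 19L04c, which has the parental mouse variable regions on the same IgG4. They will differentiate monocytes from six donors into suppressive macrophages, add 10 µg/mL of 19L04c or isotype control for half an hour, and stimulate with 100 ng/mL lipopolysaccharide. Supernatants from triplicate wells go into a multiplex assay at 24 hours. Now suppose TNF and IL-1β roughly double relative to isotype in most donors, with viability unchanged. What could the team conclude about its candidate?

We could reasonably conclude that the candidate merits further myeloid work. Engaging PSGL-1 with its parental binding site pushes suppressive macrophages towards a more inflammatory response to lipopolysaccharide, and we would expect VTX-0811 to do the same.

We tested the chimera, so we should ask whether humanisation could have weakened binding enough to lose the effect. Grafting can disturb the loops, but closely matched frameworks and restored supporting residues are the standard ways to prevent that, and they usually keep the epitope and leave affinity within a few-fold. Our 10 µg/mL is roughly 67 nM, well above the low-nanomolar affinity typical of a therapeutic lead, so a modest loss would change occupancy little. Both antibodies also carry the same IgG4 constant region. The chimera is a sensible stand-in for this decision.

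The isotype comparison accounts for nonspecific IgG4 effects, unchanged viability argues against cytokine release from dying cells, and agreement across most donors makes an individual quirk unlikely. A doubling of TNF and IL-1β supports taking the programme forward.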